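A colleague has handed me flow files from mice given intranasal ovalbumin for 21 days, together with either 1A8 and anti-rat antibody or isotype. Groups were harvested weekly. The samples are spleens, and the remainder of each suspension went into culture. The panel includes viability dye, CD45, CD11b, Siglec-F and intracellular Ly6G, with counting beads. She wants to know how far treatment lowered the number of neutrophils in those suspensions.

Will one neutrophil count per sample do? I would distrust it in nasal mucosa, where Siglec-F+ and Siglec-F− neutrophils live side by side and weeks of these antibodies may remove the positive cells more reliably. There a total can obscure which population went. That pattern has thin, mixed support and needs checking in each model.

These cells came from spleen, though, and her question concerns only the suspensions themselves. Siglec-F+ neutrophils are scarce there, which I can confirm on the isotype plots as I gate. Even losing all of them would barely move the total, so separate reporting would add little. The ordinary count is the right one.

I will gate live, single CD45+ CD11b+ cells and identify neutrophils by intracellular Ly6G, since the injected 1A8 covers the surface epitope. After converting events to absolute numbers with the beads, I will calculate 100 × (1 − treated mean / isotype mean) for each week. She will get three estimates with confidence intervals, labelled as depletion of splenic neutrophils.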